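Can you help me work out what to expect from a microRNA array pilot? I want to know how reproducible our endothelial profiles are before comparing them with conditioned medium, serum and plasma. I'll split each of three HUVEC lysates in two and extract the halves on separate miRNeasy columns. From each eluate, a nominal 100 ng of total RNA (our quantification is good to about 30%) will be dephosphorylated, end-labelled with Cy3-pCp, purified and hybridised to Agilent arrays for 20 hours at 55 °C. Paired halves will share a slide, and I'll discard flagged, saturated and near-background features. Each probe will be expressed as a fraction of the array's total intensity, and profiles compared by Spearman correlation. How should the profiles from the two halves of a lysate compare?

The two halves should give very similar profiles. As a rough expectation, Spearman correlations should be about 0.95 or higher, with points lying close to the diagonal on a log–log plot and most of the scatter among the weakest retained probes.

The halves start with the same RNA population, so only extraction, labelling and hybridisation can separate them. Sequence-dependent biases in column recovery, ligation and probe affinity can be substantial, but they apply to both halves alike. Sharing a slide also removes much of the variation from washing and scanning.

The 30% uncertainty in input might look large, but loading more or less RNA mainly multiplies every signal by the same factor. Dividing by total intensity removes that factor, and Spearman correlation is unaffected by it anyway because the ranks stay the same. It would matter if it pushed many probes into saturation or background, but you are discarding those features. Calculate each correlation on probes retained in both halves.

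Endothelial microRNA signals span several orders of magnitude, so modest technical noise will mostly swap near neighbours in rank, while abundant species such as miR-21 and miR-126 remain near the top. Halves should generally agree at least as well as different lysates do. The three paired correlations will give you a sensible benchmark of technical reproducibility for the cell profiles when you move on to medium, serum and plasma.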